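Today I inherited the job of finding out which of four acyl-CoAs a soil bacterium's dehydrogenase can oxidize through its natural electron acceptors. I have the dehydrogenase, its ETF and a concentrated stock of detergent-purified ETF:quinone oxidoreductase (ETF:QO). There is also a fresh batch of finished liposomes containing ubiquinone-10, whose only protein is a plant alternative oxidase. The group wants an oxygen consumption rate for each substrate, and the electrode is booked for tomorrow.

Most people would pipette ETF:QO straight onto the finished liposomes, because it binds membranes by itself. I would avoid that if the vesicles had to make ATP. Late addition at roughly 0.5 µM or more can impair ATP synthesis, probably by letting protons leak, so such vesicles need ETF:QO incorporated before detergent removal.

My liposomes, however, contain only alternative oxidase, which pumps no protons. Electrons travel from acyl-CoA through the dehydrogenase, ETF, ETF:QO and ubiquinone to oxygen without any need for a gradient. A leak has nothing to spoil, so I will add the enzyme directly.

1. I will calibrate the electrode at the assay temperature, using air-saturated buffer and a dithionite zero, and rinse the chamber thoroughly.
2. I will dilute the liposomes in their own buffer, add ETF:QO at a trial concentration of 1 µM and allow a few minutes for binding.
3. I will add ETF and dehydrogenase, starting at about 4 µM each, and record the baseline.
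4. I will start each run with one acyl-CoA, using the same concentration for all four, and subtract the baseline from the initial slope.
5. I will repeat an active substrate with ETF:QO omitted, because reduced flavoproteins can pass some electrons directly to oxygen. Any such background needs measuring for the other substrates too.
6. I will halve the dehydrogenase with the fastest substrate. If the corrected rate roughly halves, the dehydrogenase is setting the pace. Otherwise, I will lower it until the response is proportional and compare the substrates there.

Each acyl-CoA supplies two electrons and each oxygen molecule accepts four, so substrate turnover is twice the corrected rate of oxygen consumption. I will run replicates with the same volume of ETF:QO stock, keeping the detergent constant across the comparison. The existing batch will do for tomorrow.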